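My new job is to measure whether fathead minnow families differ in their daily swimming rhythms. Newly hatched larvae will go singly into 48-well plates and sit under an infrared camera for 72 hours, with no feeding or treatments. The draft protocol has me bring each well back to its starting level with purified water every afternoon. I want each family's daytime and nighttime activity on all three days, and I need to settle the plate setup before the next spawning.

The afternoon refill is the step to reconsider. It looks as though it keeps conditions steady, but evaporation concentrates the salts all day and the refill abruptly dilutes them. Zebrafish larvae kept that way behave less robustly, and fade sooner, than larvae in sealed plates, probably because of those swings. If my minnows faded too, I would have little rhythm left to compare by the third day.

Sealing does zebrafish no noticeable harm and gives usable recordings from day 4 through day 7 after fertilization. A minnow may have a different oxygen demand, though, so I need a pilot before committing the families.

1. I will split one batch of siblings between two of the plates I intend to use, with one larva per well and the same medium and volume. The plate to be sealed gets extra larvae, since film traps bubbles in some wells.

2. I will cover that plate with optical adhesive film, such as Applied Biosystems 4311971, and leave it on throughout, with no refills. The other plate stays open and gets its afternoon water.

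3. I will record both together, at the same temperature and on the same light cycle, for the entire 72 hours. An overnight check would miss both a late decline in activity and any slowly developing trouble under the film.

4. I will exclude wells with trapped bubbles and count them. That fraction tells me how many spares each family would need.

5. I will compare survival, final-day activity and the contrast between day and night.

If the sealed minnows match or beat their siblings on all three measures, and I can spare the lost wells, I will run every family sealed. If they fall short, I will try another film or keep the afternoon refills.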